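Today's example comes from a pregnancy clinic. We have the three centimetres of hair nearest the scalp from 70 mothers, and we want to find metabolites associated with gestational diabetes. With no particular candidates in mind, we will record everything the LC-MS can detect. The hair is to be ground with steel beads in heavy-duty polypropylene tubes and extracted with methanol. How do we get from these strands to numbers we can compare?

An experienced analyst would stop at the pairing of steel and polypropylene. During dry grinding the beads scratch the wall, even a heavy-duty one. Pour methanol in there and you extract the damaged plastic along with the hair. The background rises, and contaminants can suppress the ionization of your metabolites. You can delete false peaks afterwards, but you cannot restore missing signal. So the powder must leave that tube while it is still dry.

Begin by rinsing the milling tubes three times with methanol. Give the beads three washes in water and three in isopropanol, and let everything dry completely. Vacuum-dry the washed hair to constant mass, around five hours, since hair that feels dry can be roughly 8% water. Mill short pieces with three beads for about 30 seconds, without solvent, which hinders grinding.

Now comes the step that matters most. Tip the powder into a clean, tared tube and weigh it. Keep the beads out, and do not scrape or rinse across what sticks. You will divide every intensity by this transferred mass, so the loss is accounted for.

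Add 1 mL of methanol, sonicate in an ice bath for an hour, and centrifuge until clear. Move a fixed volume to a clean tube, evaporate it under vacuum at room temperature, redissolve in 100 µL of 1:1 acetonitrile and water, and load a glass insert.

Take blanks through all of this, including milling and a pretend transfer, and reject features under three times the blank. Look for polymer series in the samples too, because debris can travel with the powder. Settle on the shortest milling time at which filtered feature counts plateau, and use pooled extract to find the injection volume giving the most features with little saturation.

The evidence for transferring is narrow, so check your own tubes by comparing feature counts and total signal between transfer blanks and blanks extracted where they were milled.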